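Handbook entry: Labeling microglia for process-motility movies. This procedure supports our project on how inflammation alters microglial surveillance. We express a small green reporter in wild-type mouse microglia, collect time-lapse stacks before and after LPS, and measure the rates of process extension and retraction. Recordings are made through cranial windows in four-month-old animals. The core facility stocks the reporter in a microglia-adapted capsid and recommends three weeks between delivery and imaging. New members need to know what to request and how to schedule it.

1. Confirm the setting, because it determines the vector. A specialized capsid and a long wait are usually needless for neonatal mouse shake-off microglia cultured in serum. There, single-stranded AAV-DJ with CBh, at 5 × 10^4 genomes per cell, gives low, uniform expression within two days without detectably inducing inflammatory markers. Laboratories differ in their success, so anyone using such cultures should pilot it. Our cells are in the living adult brain, where that shortcut cannot be assumed.
2. Request the core's microglia-adapted vector. Standard capsids generally label microglia poorly in intact brain and mostly reach neighboring cell types.
3. Deliver the core's recommended dose under the approved animal protocol. A per-cell dose for a dish does not translate to tissue.
4. Allow the usual three weeks, so that expression builds and surgical inflammation subsides.
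5. Check the first animals by Iba1 staining, and compare morphology with vehicle-treated controls. This confirms cell identity and helps reveal activation by the vector.
6. Record baseline stacks before giving LPS, so that each animal provides its own reference.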